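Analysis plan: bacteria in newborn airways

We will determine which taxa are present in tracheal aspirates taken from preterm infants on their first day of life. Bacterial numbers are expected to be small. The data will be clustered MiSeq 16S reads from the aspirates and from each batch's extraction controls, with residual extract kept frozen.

Taxa will not be validated by absence from controls, because minor contaminants occur sporadically and even several controls miss many.

One control extract will first be divided among five PCRs. Dividing the product afterward would conceal the variation. Provided the replicates share a dominant contaminant, we will remove clusters under 50 reads and list every extraction control's five leading taxa. For each aspirate, C will be the abundance of whichever listed taxon is highest there.

Taxa exceeding C will be accepted, even when faintly present in controls. Those from 0.2 × C to C will be reported as likely if absent from all blanks. Lower taxa will be omitted, forfeiting some real ones below about ten copies per PCR.

Because 0.2 is not established across kits, we will reset it to the fraction of the top contaminant at which sporadic taxa proliferate in our blanks, then verify it with a diluted, staggered mock community.

If the replicates share no dominant contaminant, or an aspirate contains no listed one, we will perform qPCR. Substantial loads will permit outright acceptance. Near or below roughly 1,000–10,000 copies per sample, we will report only taxa reproduced in replicate PCRs and unexplained by controls.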